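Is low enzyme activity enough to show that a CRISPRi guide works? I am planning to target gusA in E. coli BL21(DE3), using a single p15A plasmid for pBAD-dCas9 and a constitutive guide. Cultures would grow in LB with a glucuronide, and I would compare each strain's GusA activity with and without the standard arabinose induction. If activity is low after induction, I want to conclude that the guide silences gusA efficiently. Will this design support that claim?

Inducing with 0.2% arabinose and reading low activity as knockdown is the usual approach, but here arabinose lowers GusA activity even when no guide is present. A useless guide could pass your test.

Your uninduced cultures are not unrepressed controls, either. With this construct, the best guides reduce activity about 100-fold without arabinose, probably because some dCas9 escapes pBAD control. An excellent guide could therefore be low in both conditions and appear to do little.

Adding an induced no-guide strain reveals the interference without restoring your ability to rank guides. Catabolite repression of the gus operon is one possible cause, but leaving out arabinose avoids the problem whatever the mechanism. Base your claim on guide versus no guide in uninduced cultures, as follows.

1. Take a strain carrying the dCas9 plasmid without a guide, plus a few with guides against the non-template strand within roughly 500 bp of the start codon.

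2. Make 1:50 dilutions of their overnight cultures in selective LB supplemented with 1 mM p-nitrophenyl glucuronide (pNPG). Grow each both with no added sugar and with 0.2% arabinose.

3. Include the no-guide strain in selective LB alone to establish basal activity.

4. Harvest after 3 hours at 37°C. Wash, permeabilize and measure activity per unit of cell density.

5. Check that pNPG alone raises no-guide activity around 100-fold. Any loss of that activity with arabinose is interference.

6. For the cultures without arabinose, divide the pNPG-grown no-guide activity by each guide's activity. This is the fold knockdown you can claim.

If no guide performs well, first try an arabinose titration starting very low. It may yield no dose that both improves knockdown and spares the control, and you should require both. If good guides approach basal activity uninduced, test the rest without arabinose and report those ratios.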